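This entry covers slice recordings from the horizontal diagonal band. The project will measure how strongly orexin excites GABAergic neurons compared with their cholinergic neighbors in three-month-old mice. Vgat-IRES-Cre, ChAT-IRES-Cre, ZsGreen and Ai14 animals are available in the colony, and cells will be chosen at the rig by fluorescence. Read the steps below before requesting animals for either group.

Breeding both drivers to reporters is customary, but the Vgat cross can mark most cholinergic neurons too.

1. Give adult Vgat mice Cre-dependent AAV, because it largely spares those cells. Follow this rule although its basis is limited to ZsGreen in two regions.
2. Use ChAT-IRES-Cre × Ai14 for cholinergic cells, because it usually rivals viral specificity.
3. Stain both groups for ChAT, because labs' findings differ. Expect scant overlap for Vgat and roughly 90% or more for ChAT-Cre.
4. Move a failing ChAT cross to virus and restain, then record from the groups that pass.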